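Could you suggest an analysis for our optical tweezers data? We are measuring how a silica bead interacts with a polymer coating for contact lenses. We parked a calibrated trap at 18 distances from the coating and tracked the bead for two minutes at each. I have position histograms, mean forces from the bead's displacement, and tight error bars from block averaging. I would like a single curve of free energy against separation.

I would fit a Gaussian process and learn two noise levels along with its kernel. Your error bars describe sampling, but omit binning error and features the kernel cannot represent. Treating them as the entire noise can shrink the length scale until those discrepancies appear as wells.

1. Convert the histograms to free energies, subtract the trap potential, and express the forces as free energy gradients.
2. Form their joint covariance from a squared exponential kernel with length ℓ and amplitude w. On the diagonal, add an unknown σf² for every energy and an unknown σd² for every gradient.
3. Marginalize one energy offset per trap position.
4. Give all four log parameters broad normal priors, and run the No-U-Turn sampler on the leave-one-out log predictive score plus log priors.
5. Average the curves, including both within-draw and between-draw variance in your band.

Expect noise above your block estimates, and distrust any ℓ far below the trap spacing. Support for this approach is limited and comes from simulation, so compare with weighted histogram analysis wherever your recordings overlap well.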